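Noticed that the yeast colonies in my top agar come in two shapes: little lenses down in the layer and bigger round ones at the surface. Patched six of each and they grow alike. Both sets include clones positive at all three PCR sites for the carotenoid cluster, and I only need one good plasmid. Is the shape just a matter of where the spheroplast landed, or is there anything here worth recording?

Yes, it's just where the spheroplast landed. A buried colony splits the agar as it grows and fills the gap, forming a lens, while one at the surface spreads freely into a larger, round colony. Your patches grow alike and both sets contain positives, so there is no reason to favor either. One notebook line saying that embedded and surface colonies both gave positives is plenty.

To get your one good plasmid, I'd do the following:

1. Take three clones that are positive at all three sites and streak them for single colonies on selective medium, since picks from top agar can carry neighbors along. Repeat one PCR and freeze each in 15 to 20% glycerol.

2. Grow 5 to 10 ml in selective medium and prepare DNA by Zymolyase treatment followed by alkaline lysis. Expect too little plasmid to see on a gel if it's a centromeric vector.

3. Electroporate 1 to 2 µl into DH10B or a similar strain suited to large plasmids. If you get no colonies, ethanol precipitate the DNA to concentrate and desalt it, then try again.

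4. Miniprep two colonies per yeast clone and compare a restriction digest with the predicted pattern. Growing at 30 °C helps if you see deletions.

5. Send one correct prep for whole-plasmid sequencing, because three PCR sites can miss an internal deletion or rearrangement.

Don't reject a clone for being colorless, as the cluster may not be expressed in yeast or E. coli. Keep the other two yeast stocks until the sequence comes back clean.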